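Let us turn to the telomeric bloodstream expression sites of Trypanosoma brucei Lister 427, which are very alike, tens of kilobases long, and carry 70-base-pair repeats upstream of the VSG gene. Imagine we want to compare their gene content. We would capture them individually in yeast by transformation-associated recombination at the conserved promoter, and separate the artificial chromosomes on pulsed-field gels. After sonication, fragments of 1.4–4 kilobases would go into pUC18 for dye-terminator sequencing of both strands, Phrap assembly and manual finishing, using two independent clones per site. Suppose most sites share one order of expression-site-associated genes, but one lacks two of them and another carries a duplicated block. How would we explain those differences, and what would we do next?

The first question is whether the differences arose in the parasite or during cloning. Yeast can rearrange repeats, so the 70-base-pair arrays and telomeric tracts may change length. That would not ordinarily alter the upstream gene order, however. A false deletion or duplication would require the same rearrangement in two independently captured clones, which is unlikely, especially when most sites retain a common order. Agreement between clones, including their pulsed-field sizes, largely removes this concern.

Assembly is a second possibility, since Phrap can misjoin near-identical copies. Sequencing each site separately prevents mixing between sites, and the usual error within a clone is to collapse a duplication. Consistent read pairs, coverage and total length would support both structures. A block longer than the 4-kilobase inserts could still have its junction and copy number checked in these ways.

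The likeliest explanation is therefore real variation on a conserved plan. These similar subtelomeric sites recombine readily, and unequal crossing over or gene conversion can remove two genes or duplicate a block. The missing genes are evidently not required within every site, although copies elsewhere may supply their functions.

The next step is to align the breakpoints and build gene-by-gene trees to identify likely donors and exchanges. Junction PCR or Southern blotting of the original trypanosome DNA would confirm both arrangements. Parasites selected to express each variant site could then be tested for growth and transcription, showing whether the altered gene content matters.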